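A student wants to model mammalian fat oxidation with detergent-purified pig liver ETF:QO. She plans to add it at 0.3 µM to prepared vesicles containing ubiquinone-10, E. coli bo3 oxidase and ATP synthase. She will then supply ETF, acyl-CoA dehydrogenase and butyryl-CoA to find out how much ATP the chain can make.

Question 1. Would oxygen uptake, or success with directly added NDH-2, validate her plan?

No. Cereibacter sphaeroides ETF:QO in dodecyl maltoside transfers electrons yet impairs ATP synthesis when added at 0.5 µM or above, whereas 1 µM NDH-2 works. That is established with the E. coli enzymes in DOPC/DOPG/DOPE/cardiolipin vesicles. Her enzyme and lower dose need testing.

Question 2. How should she test them?

She should split one batch, giving half her planned dose and half an equal volume of detergent-free buffer. She then measures ATP with 1 µM NDH-2 and 5 mM NADH, subtracting backgrounds containing 100 µg/mL gramicidin A. The buffer control must make gramicidin-sensitive ATP. A decrease reveals harm without explaining it.

Question 3. What should she do next?

If output holds and butyryl-CoA also gives gramicidin-sensitive ATP, she keeps direct addition. If only butyryl-CoA fails, she checks the dehydrogenase's activity and co-reconstitutes. If NADH-driven output falls, she goes straight to co-reconstitution, adding synthase, oxidase and ETF:QO to cholate-treated liposomes before removing the detergent.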